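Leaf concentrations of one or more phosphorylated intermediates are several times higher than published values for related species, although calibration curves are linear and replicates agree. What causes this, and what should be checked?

The likeliest cause is a calibration stock that is weaker than you think, which inflates results while leaving linearity and precision intact. The pattern helps: a common factor across all compounds suggests a calculation or shared standard error, whereas one or two high values suggest individual stocks or interference.

1. Check the standards. Sugar phosphate salts vary in water content and purity, and RuBP and triose phosphates degrade readily. Confirm the formula weight, compare with a fresh lot, and assay stocks enzymatically where possible. Store single-use aliquots at −80°C.

2. Recalculate one sample by hand. Check dilutions, extract volume and internal standard amount, then the published units. Dry versus fresh weight alone gives roughly a four- to tenfold difference, and reporting carbon atoms rather than molecules gives three- to sevenfold.

3. Look for co-elution. Hexose and pentose phosphates each have several isomers, and larger molecules can fragment into your analyte in the source. Compare fragment ratios with the standard, and try a shallower gradient or different column chemistry. For enzymatic assays, run extract blanks without the specific enzyme.

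4. Test for matrix effects. Signal enhancement, or suppression of a poorly matched internal standard, inflates results. Twofold, fivefold and tenfold dilutions should give the same corrected concentration. If they don't, use standard addition or a matching labelled standard.

5. Review sampling and extraction. Shading or slow quenching raises 3PGA at the expense of RuBP, and thawing converts ATP into ADP and AMP. Freeze leaves in the light and keep them frozen until the enzymes are denatured.

I'd do the arithmetic first, then run fresh standards, a dilution series and Arabidopsis grown under published conditions in one batch. If Arabidopsis also reads high, suspect the method. If it reads normally and an independent assay confirms your value, accept it as the leaf total. Related species can differ severalfold, light and CO2 shift pools substantially, and some published values are low through extraction losses.

High SBP needs one more check. In some species, including maize and cassava, much of it can be an inactive pool or an indistinguishable compound, which standards can't reveal. Supply 13CO2 in the light for up to an hour, and if SBP labelling plateaus well below that of S7P, count only the fraction that labels as the Calvin cycle pool.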